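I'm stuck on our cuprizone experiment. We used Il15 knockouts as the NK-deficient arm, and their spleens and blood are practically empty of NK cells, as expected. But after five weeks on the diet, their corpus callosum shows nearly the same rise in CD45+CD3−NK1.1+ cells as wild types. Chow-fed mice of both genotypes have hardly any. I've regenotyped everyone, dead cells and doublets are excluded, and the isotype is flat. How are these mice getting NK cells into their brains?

They probably aren't. My best bet is that the extra cells in both genotypes are activated microglia or macrophages. Cuprizone expands them and raises microglial CD45, and nothing in your gate excludes them. In diseased nervous tissue they can express NK1.1 themselves, which would leave your isotype flat. That is unsettled and may not hold in cuprizone, so check it in your mice.

Backgate your existing files first. NK cells are small, CD45-bright and low in side scatter, whereas microglia are more granular and usually dimmer for CD45. Macrophages are CD45-bright too, so then stain a few treated mice per genotype, adding NKp46, CD122, CD49a, CD49b, CD11b, CX3CR1, F4/80 and CD64, with wild-type spleen as a positive control.

If the excess is positive for CD64 or F4/80 and negative for NKp46, exclude it and recount, including in wild types, where the rise may also vanish. Don't dump on CD11b, which mature NK cells express. Add mouse serum or purified mouse IgG2a to your block, since PK136 is an IgG2a and anti-CD16/32 leaves CD64 available. Blocking won't remove real expression, so cells that stay positive may still be myeloid.

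If they really are NKp46-positive lymphocytes, consider ILC1-like cells, some of which depend less on IL-15. These are typically CD49a-positive and Eomes-negative, while conventional NK cells express CD49b and Eomes.

Should staining remain ambiguous, sort a few hundred cells for qPCR, comparing Ncr1 and Eomes with C1qa and Hexb. Add Klrb1c, the NK1.1 gene, to test for real expression. Your knockouts are most likely as NK-deficient as you intended.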